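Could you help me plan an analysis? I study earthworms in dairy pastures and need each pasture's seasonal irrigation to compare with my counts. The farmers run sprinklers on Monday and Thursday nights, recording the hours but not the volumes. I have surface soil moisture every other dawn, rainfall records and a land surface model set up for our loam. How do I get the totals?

Ordinarily you would fit constant watering rates, but these can leave modeled soil systematically drier than equal pulses, so the fit invents water. Just 0.01 cm³/cm³ can shift totals by 20% or more. Twice-weekly watering might come out a third too high, and daily morning watering half, with correlation still excellent.

Instead, apply every candidate amount during the recorded hours, and favor those matching your readings. Evidence across labs is mixed, so first simulate known Monday and Thursday watering, retrieve it under both schedules, and compare seasonal totals.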